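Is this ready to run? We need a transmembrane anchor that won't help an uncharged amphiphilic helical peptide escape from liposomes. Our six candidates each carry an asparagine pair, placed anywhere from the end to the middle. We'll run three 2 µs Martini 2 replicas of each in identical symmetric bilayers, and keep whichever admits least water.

Sampling is the usual worry, but replicated runs of that length are a reasonable basis for counting water. My concern is that you're declaring something inert because one consequence is absent. A signal with requirements of its own misses activity that doesn't meet them. Yeast can correctly repair a nutritional gene yet, for unknown reasons, fail the growth test meant to reveal repair.

Your signal requires a disturbance to let water in, so you could select an anchor that promotes escape.

Polar residues near the midplane can ease crossing by depleting lipid tails while staying dry. Add a polyleucine reference and, alongside water, count tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane. Keep anchors resembling the reference on both counts. Labs' results are mixed, so calculate crossing barriers for those and for your driest candidate.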